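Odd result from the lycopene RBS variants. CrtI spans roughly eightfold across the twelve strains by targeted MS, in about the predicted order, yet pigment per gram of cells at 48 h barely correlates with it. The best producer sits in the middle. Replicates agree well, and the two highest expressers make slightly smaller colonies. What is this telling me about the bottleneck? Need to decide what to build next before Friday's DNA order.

CrtI probably stops being limiting by the middle of your range, and costs you at the top. Keep the best producer's RBS and build for more flux upstream.

- Precursor supply is the likeliest limit. Assuming E. coli with its native MEP pathway, try dxs at three RBS strengths alongside idi, since too much Dxs also hurts growth.
- CrtE or CrtB may be limiting. If they share an operon with crtI, your RBS changes may have shifted them too, so add their peptides to the assay and try two strengths of each.
- CrtI burden or lycopene storage may set a ceiling. The small colonies suggest burden, since those strains aren't making the most pigment. Lower copy number or growth at 30 °C should help with that.

Before Friday, run extracts from low, middle and high expressers by HPLC, reading phytoene near 286 nm and lycopene near 472 nm. Little phytoene points upstream. Plenty of phytoene despite high CrtI suggests the extra enzyme is inactive, which MS can't distinguish, so order a different CrtI homolog. Sequence the two small-colony strains' plasmids as well, because burden selects for broken pathways.

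If you can't get those data in time, order the dxs and idi set plus the crtE variants as combinable parts. Should they plateau, a heterologous mevalonate pathway is the next step.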